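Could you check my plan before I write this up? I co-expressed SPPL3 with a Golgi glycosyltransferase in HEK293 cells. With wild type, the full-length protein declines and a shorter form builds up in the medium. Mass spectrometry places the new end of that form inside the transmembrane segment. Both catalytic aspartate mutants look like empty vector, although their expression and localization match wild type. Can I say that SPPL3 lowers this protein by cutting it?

Yes, and your comparison is the right one. Aspartate mutants can mislead when a protease raises the level of an intact partner, because the same residues may help bind and protect it. That situation calls for binding measurements and an inactive mutant that keeps both aspartates, such as a PAL-motif mutant.

Your protein, however, disappears as a product appears, and the product's new end lies in the transmembrane segment. You have observed the cut, which protective binding would not explain. Finish the work in the ordinary way.

1. Repeat vector, wild type and both mutants in independent transfections, collecting medium over the same interval.
2. Quantify the full-length protein against a loading control, and scale the released form to the amount of cell material.
3. Report both changes with confidence intervals, alongside protease expression and the mapped site.

You can then conclude that SPPL3 lowers the protein through cleavage in this system. To extend the claim beyond overexpression, check whether SPPL3 knockout reduces release of the endogenous protein.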